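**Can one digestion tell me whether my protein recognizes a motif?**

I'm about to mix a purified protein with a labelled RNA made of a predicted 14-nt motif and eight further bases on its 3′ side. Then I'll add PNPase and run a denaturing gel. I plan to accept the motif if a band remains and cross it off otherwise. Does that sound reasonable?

**Best answer:** Crossing off the motif after an empty lane could discard a real binding site. PNPase can consume a short, tailed RNA that a protein binds, even where the site alone would be at least partly protected. Make a version ending 0–1 nt after the motif and, as labs get differing results, digest both together in neighbouring tubes. Score full-length RNA against protein without PNPase, alongside BSA and nonbinding RNA controls. Use the trimmed version if it alone is protected. If neither is, test binding by gel shift before deciding.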